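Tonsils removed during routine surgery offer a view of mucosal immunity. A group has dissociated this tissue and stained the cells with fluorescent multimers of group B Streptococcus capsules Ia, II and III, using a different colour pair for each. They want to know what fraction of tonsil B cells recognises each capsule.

Restain, adding 10 µg/mL anti-Siglec-9 before the multimers. The reason follows from how signal arises:

Stained cells = antigen-receptor binders + Siglec binders + reagent background.

Decoys and dual labelling reduce the last term. The middle term apparently comes from B cells gripping the capsules' shared α2,3-linked sialic acid, so it survives both controls and a dump channel. Blocking reduces it. Since it spans serotypes, also count only cells showing exactly their assigned two colours. Evidence is sparse, so compare blocked and unblocked tonsil aliquots: multi-serotype binders should dwindle while single-serotype cells stay.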